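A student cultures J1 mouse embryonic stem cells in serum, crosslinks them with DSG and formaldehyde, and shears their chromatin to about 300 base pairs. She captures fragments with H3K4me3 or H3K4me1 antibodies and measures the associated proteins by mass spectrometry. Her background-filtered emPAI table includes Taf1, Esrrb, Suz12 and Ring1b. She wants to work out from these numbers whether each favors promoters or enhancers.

Flag Suz12, Ring1b and every other PRC2 or PRC1 subunit as unreliable before comparing scores. To see why, write recovery as approximately occupancy times capture probability, summed over all bound fragments. A nine-kilobase Polycomb domain yields thirty fragments, mostly outside the weak promoter that names it. These carry similarly little H3K4me3 and H3K4me1, so the two sums nearly match. A small H3K4me1 surplus then falsely makes PRC2 an enhancer binder. Taf1, focused at active promoters, escapes this effect. The tilt's direction has limited support, so she should inspect whole domains by ChIP-seq.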